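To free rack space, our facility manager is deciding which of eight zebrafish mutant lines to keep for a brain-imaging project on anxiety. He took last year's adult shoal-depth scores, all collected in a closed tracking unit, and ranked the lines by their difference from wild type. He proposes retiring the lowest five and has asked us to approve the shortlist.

Depth scores arise from a genotype responding to its surroundings. A closed unit can erase severe bottom-dwelling in one line and reveal surface-dwelling in another while wild types stay unchanged, so this ranking could discard his best line.

Before retiring any, he should film every line both enclosed and uncovered mid-room, in the same tank. He should score all three depth thirds per shoal and estimate mutant minus wild type in each setting. A line is negative only when both intervals exclude a meaningful effect. How often masking occurs is unknown, so his own comparison must decide.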